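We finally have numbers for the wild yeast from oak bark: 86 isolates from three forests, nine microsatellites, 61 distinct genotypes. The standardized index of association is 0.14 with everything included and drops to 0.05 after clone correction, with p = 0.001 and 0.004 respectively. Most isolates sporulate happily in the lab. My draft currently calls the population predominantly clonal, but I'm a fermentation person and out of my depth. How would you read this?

I'd drop "predominantly clonal". Your numbers suggest a mixture of clonal propagation and sex, quite possibly with a lot of inbreeding. You have 61 genotypes among 86 isolates, and about two thirds of the association disappears when repeats are removed. The remaining 0.05 is a significant but modest association, and it doesn't measure how often sex occurs. Sporulation shows that the machinery is there, but not that they outcross in the forest.

If you pooled the forests, check that first, because mixing differentiated populations creates association by itself. Repeat the clone-corrected test within each forest in poppr with 999 permutations. Compare the index values as well as significance, since about 20 genotypes per forest gives limited power. A neighbour-joining tree will help reveal divergent lineages, and ITS sequencing is worthwhile if you haven't confirmed that these are all one species.

Next, assuming they are diploid Saccharomyces, calculate heterozygosity and FIS per forest. Oak populations commonly mate within the ascus or self after mating-type switching, which preserves allele associations despite meiosis. Mostly homozygous isolates with strongly positive FIS point to selfing, whereas repeated heterozygous genotypes and negative FIS favour clonality. I'd expect the former, although mitotic loss of heterozygosity can contribute. This only works on the original isolates, as single-spore derivatives will be homozygous anyway.

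If neither structure nor selfing explains the association, check your markers' positions in the reference genome, since overlapping or adjacent markers raise the index even under random mating. Keep one per linked group, redo the clone correction and retest.

Also look at where the repeats came from. Identical isolates from one bark sample may simply have multiplied in your enrichment, so count those once. Matches between distant trees are better evidence of clonal spread, though a homozygous selfing line also reproduces its own genotype.

For now, you could write: "Repeated genotypes and modest but significant linkage disequilibrium after clone correction are consistent with mixed clonal and sexual reproduction, with inbreeding or population structure potentially contributing to the remaining association."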